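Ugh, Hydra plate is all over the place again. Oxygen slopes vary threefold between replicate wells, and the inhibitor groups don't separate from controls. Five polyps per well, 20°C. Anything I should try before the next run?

My best bet is that five polyps use too little oxygen to rise above drift and leaks. Run a drug-free plate with 0, 5, 15 and 30 polyps in your smallest wells, four wells each.

- If scatter shrinks with more polyps, use enough to drop oxygen by 10 to 20% in two hours.
- If blanks wander too, suspect bubbles, seals or temperature. Equilibrate everything at 20°C overnight, overfill before sealing and discard the first 30 minutes.
- If only animal wells stay noisy, use size-matched, bud-free polyps, starved for 48 hours and rinsed well.

One sealed well of sulfite-deoxygenated water checks your zero, while nitrogen-purged water reveals leaks. If the plate leaks, switch to glass microvials. Bring the inhibitors back once replicates agree within about 15%.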